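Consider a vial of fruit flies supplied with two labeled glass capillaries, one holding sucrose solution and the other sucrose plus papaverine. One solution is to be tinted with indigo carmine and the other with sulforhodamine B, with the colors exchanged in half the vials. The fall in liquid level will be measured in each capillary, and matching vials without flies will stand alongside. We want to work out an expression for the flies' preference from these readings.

Begin by asking what carries the information about a meal. When feeding is scored from gut color, the dye does. In those assays, sucrose-agarose food containing papaverine appears to make indigo carmine less visible over time, so blue papaverine meals could be missed, and the default is to keep papaverine in the red food. Here, the label identifies the food and the liquid level records the intake. The calculation follows from that difference.

1. Mark each meniscus at the start, and measure the distance h that it has fallen at the end. For a capillary of internal cross-sectional area A, the volume lost is A × h.

2. Liquid leaves by both drinking and evaporation. Let e be the mean fall for the same solution in the vials without flies. The volume consumed is then V = A × (h − e).

3. Calculate this volume for both capillaries in a vial. Call the plain sucrose intake S and the papaverine intake P.

4. Express preference as I = (P − S) / (P + S). This runs from −1 for complete avoidance of papaverine to +1 for exclusive feeding on it, with zero meaning equal intake.

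5. Observe that color intensity enters none of these expressions. Even if a blue solution became paler, its meniscus would fall just as far for each microliter drunk. No meal would go missing.

6. Allow for flies liking one dye more than the other. If the food alone gives a preference F, and a liking for red adds a shift d, then vials with red papaverine give approximately F + d. Vials with blue papaverine give approximately F − d.

7. Add those two values and divide by two. The dye terms cancel, leaving F.

The exchange of colors therefore does its usual job. Run equal numbers of vials in each arrangement, find the mean index for each, and take their average as the preference.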